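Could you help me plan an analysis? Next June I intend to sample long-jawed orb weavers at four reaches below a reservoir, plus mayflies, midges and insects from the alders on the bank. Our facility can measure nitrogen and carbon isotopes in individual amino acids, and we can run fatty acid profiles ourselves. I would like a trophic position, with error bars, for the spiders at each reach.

Count the spider's own feeding step separately from the steps beneath it. These orb weavers appear to widen the δ15N gap between glutamic acid (Glx) and phenylalanine (Phe) by much less than the customary 7.6‰, so treating all steps alike probably understates their trophic position (TP). For a chain with one spider step, use:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

The 1.89‰ is a working figure, and it adds about 0.75 to the usual answer. Build the rest of the project around this equation.

1. Collect replicate spiders and prey at every reach, keeping enough tissue for both isotope analyses and the fatty acids.

2. Confirm that the mayflies and midges rely on algae, since an insect can grow up in water while living on fallen leaves.

3. Combine essential amino acid δ13C with the fatty acid profiles to estimate f, the share of dietary protein that traces to algae instead of C3 plants. Do this for spiders and prey at each reach. An error of 0.1 in f costs about 0.15 of a level.

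4. Convert each f to a producer baseline with β_mix = 3.4f − 8.4(1 − f). Don't tune this baseline to put the prey at TP 2. Common bankside detritivores and some supposed herbivores score half a level to a level above that, and tuning would hide it.

5. Apply the equation above to the spiders. For algae-grazing insects, keep TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64.

6. Recalculate many times with random draws of f, the measurements and the constants. As means and standard deviations, use 1.89 ± 1.39‰, 7.64 ± 0.6‰, 3.4 ± 0.9‰ and −8.4 ± 1.6‰.

7. Report the mean spider TP and its 95% interval for each of the four reaches, stating the spider enrichment you used.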